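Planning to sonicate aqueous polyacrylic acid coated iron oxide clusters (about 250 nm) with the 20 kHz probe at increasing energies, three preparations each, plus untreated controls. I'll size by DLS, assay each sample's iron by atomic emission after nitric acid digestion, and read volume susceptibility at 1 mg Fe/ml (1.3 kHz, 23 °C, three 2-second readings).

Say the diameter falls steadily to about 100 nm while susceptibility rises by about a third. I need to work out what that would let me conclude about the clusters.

I could conclude that sonication breaks the clusters into smaller units with about a third more susceptibility per unit iron at 1.3 kHz and 23 °C, provided the rise clearly exceeds the scatter between preparations.

Could settling or unequal iron content produce the rise? By Stokes' law, a 250 nm cluster sinks at roughly 0.1 µm per second, so a freshly mixed sample moves negligibly during three 2-second readings. Each sample is also assayed and read at the same iron concentration, and assay errors of a few percent could not create a steady rise of a third. Neither changes the conclusion.

The direction makes physical sense. Smaller clusters rotate faster, with the Brownian relaxation frequency moving from roughly 30 Hz at 250 nm to roughly 450 Hz at 100 nm, so more of their moment can follow the field. Break-up may also weaken dipolar coupling between cores. A single frequency does not apportion these contributions, so I will report the result as increased AC susceptibility accompanying fragmentation.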